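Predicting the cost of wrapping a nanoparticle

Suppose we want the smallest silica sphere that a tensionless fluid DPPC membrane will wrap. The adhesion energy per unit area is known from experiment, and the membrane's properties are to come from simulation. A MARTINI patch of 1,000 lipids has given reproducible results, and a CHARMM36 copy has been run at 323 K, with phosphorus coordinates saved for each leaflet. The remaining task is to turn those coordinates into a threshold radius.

In the simplest model, wrapping occurs when the adhesion gain 4πR²w exceeds the bending cost 8πκ, where w is the adhesion energy per area. The threshold is R = √(2κ/w), so the prediction depends on the bending modulus κ.

The copied patch is too small to supply κ from interleaflet correlations. Leaflets share their undulations only below a decoupling wavevector qd, which for DPPC is near 1.1 nm⁻¹ in MARTINI and 0.82 nm⁻¹ in CHARMM36. The atomistic membrane consequently needs almost double the minimum area, a requirement that additional frames cannot meet. Proceed as follows.

1. Adopt an initial cutoff of 0.9qd, here 0.74 nm⁻¹.

2. Find the box edge, L = √(Na/2), for N lipids with a = 0.63 nm². Enumerate q = (2π/L)√(i² + j²) over integers i and j. More than three distinct nonzero values must lie under the cutoff, and 1,000 lipids provide only three.

3. Rebuild with no fewer than 1,500 lipids, or at least 1,800 if κ is wanted to about 5%. The longest waves evolve far more slowly than in MARTINI, so that precision calls for sampling well past several hundred nanoseconds.

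4. Obtain the Fourier amplitudes h₊ and h₋ of the phosphorus surfaces, and average over frames to get C(q) = Re⟨h₊h₋*⟩.

5. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] simultaneously for κ, the tilt modulus κθ and qd. Revise the cutoff, and enlarge the system if the count in step 2 fails.

6. Assess uncertainty by comparing modes of equal magnitude and moving the cutoff. Expect κ near 26 kT, with some compensation between κθ and qd.

7. Calculate R, which inherits half the relative error of κ.

These sizes are supported only by limited evidence for CHARMM36 DPPC. For another composition or force field, determine qd afresh and repeat the count.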